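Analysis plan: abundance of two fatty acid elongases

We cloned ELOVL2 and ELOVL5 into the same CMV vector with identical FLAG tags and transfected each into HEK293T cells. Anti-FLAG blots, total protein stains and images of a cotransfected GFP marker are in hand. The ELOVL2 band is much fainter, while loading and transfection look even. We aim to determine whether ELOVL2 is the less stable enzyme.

Stability assays will wait, because one vector can restrict related coding sequences very unequally, and our controls cannot detect that. We will first move both inserts, preserving tags and Kozak sequences, into a backbone with a different 5′ untranslated region. We will blot all four constructs together within the linear range and calculate R = ELOVL2/ELOVL5 from loading-normalized signals for each backbone. If R shifts, we will report vector dependence. If it nears one, we will not call ELOVL2 inherently poorly expressed. A persistent gap will justify mRNA and turnover measurements.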